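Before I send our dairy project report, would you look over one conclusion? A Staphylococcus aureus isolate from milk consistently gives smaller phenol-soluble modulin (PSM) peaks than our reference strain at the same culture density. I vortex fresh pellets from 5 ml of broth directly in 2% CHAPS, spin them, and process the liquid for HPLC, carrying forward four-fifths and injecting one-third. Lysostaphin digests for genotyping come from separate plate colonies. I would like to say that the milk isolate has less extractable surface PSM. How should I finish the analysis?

A hasty verdict would dismiss your difference as an extraction artifact because lysostaphin and CHAPS both appear in the workflow. That concern belongs to samples lysed before detergent extraction, which can yield less PSM than intact cells, perhaps because cell contents bind the peptides. Your digests came from separate colonies. The HPLC samples are ordinary surface washes, so compare them directly.

First, convert each resolved peak to mass using its N-formylated standard. Then divide by the culture volume represented in the injection, which is 5 ml × 4/5 × 1/3, or 1.33 ml. Summarize each peptide across independent cultures, and report the difference between strains with its uncertainty. If it holds up against that variation, your sentence can stand as written.

Keep the words "extractable surface" in it. Most recovered PSM is usually in the medium, and strains may distribute it differently, so a claim about overall production would also need measurements of that fraction. Your present claim requires no change to the extraction.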